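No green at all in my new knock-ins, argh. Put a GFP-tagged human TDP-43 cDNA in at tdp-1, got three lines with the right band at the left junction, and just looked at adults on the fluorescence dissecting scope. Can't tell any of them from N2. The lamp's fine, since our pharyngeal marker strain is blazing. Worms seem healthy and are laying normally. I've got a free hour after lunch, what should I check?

Spend the hour on a compound scope or confocal. A single copy at tdp-1 could easily be invisible on a dissecting scope, and your pharyngeal marker is probably far brighter.

1. Mount about ten L4s or young adults per line, plus N2, on 2% agarose pads in 5 to 10 mM levamisole.
2. Focus on head nuclei in transmitted light with a 40x or 63x oil objective, away from gut autofluorescence.
3. Take camera exposures of about 0.5 to 2 seconds, using identical settings for N2. Faint nuclear green that N2 lacks is what you want.
4. Before finishing, lyse a few worms per line for PCR.

If they're still dark, the next suspect is an incomplete or rearranged insertion, which one junction can't exclude. Amplify the right junction and across the whole insert with primers outside the homology arms, checking for a remaining wild-type allele too. Sequence the product and recheck your donor's reading frame, since a design error would affect all three lines. If you used a self-excising cassette, confirm it's gone, as it can block expression of the fusion.

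If the sequence is right, RT-PCR and an anti-GFP western will help separate absent transcript from scarce protein. Human cDNAs often express poorly in worms, so one fallback is a codon-optimised version with synthetic introns. If you kept the tdp-1 3′ UTR and find transcript but little protein, you could also try the generally permissive unc-54 3′ UTR after the stop codon. That sacrifices native UTR regulation and may not help at this locus, so recheck by western.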